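A slider makes a man's face look heavier or lighter, and women set it where he looks best. With frontal photographs they slim him, and fresh raters agree. With 3D models seen from two angles, the preference for slimming disappears, for reasons unknown.

Likewise, brain scans under ketamine show mostly stronger coupling between regions after one kind of noise removal, and mostly weaker coupling after another, possibly because the simpler cleaning leaves drug-related artefacts. In neither case would recruiting more people expose the problem, since every added person passes through the same procedure.

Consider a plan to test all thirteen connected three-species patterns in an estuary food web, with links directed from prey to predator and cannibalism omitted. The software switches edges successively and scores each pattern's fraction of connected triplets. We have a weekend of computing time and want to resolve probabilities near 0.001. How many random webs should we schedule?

Simply enlarging one run would again multiply observations that share an unexamined influence. The random webs correspond to the participants, and the scoring rule to the display format or cleaning method. But these webs also derive from one another. A chain that lingers among similar webs tends to underestimate their variety, making commonplace feeding patterns seem exceptional. Whether this web suffers badly must be checked, and changing the scoring rule alone will not check it.

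Budget for independent runs first, because even 10,000 switched networks may not give reproducible significance. Schedule at least four seeds, leaving time to repeat with more switches if their distributions differ. Estimate each chain's effective size as N/(1 + 2Σρ), where N is the number of webs and ρ the autocorrelation at each lag. Resolving 0.001 takes at least about 1,000 effective samples. Finally, fractions and counts can give opposite verdicts, because the total of connected triplets varies. Name the primary statistic in advance, and save both.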